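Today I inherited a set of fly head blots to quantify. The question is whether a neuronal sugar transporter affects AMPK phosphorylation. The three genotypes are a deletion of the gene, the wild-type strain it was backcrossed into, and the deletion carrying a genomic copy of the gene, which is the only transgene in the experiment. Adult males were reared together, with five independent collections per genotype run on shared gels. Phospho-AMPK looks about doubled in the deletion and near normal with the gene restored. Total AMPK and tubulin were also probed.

Dismissing this doubling as a side effect of the genetic tools would throw away a properly controlled result. The size does give me pause, because driving an RNAi hairpin in fly neurons can raise head phospho-AMPK two- to threefold even without a target. In that design, driver-only flies, undriven flies and a second hairpin all leave the question open, and I would need a driven non-targeting hairpin as the reference.

But these flies lost the gene by deletion, and the sole transgene is a genomic rescue. Nothing expresses a hairpin, so a GFP hairpin cross would control for nothing here. The backcrossed wild type is the right baseline.

I'll proceed normally. After checking that the bands are unsaturated, I'll calculate phospho-AMPK over total AMPK and use tubulin to check loading and total AMPK abundance. With collections as replicates and gel as a block, I'll compare deletion with wild type and rescue with deletion, giving confidence intervals. If the numbers bear out the images, I'll report that losing the transporter raises AMPK phosphorylation.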